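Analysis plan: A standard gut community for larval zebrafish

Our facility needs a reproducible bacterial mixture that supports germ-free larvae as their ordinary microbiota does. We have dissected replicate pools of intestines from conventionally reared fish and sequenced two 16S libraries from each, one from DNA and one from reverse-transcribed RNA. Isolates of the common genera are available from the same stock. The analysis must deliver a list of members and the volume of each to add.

The DNA libraries will determine the recipe. RNA is attractive because it is less affected by dead cells, but rRNA content per cell is uneven across taxa and growth states. Since we dispense cells, following RNA could overload one member, and an unbalanced mixture of normal residents can harm its host.

We will select the dominant genera and calculate each volume as the batch volume multiplied by that genus's mean DNA abundance, divided by the summed means of the selected genera. All suspensions will have equal viable density. Membership will be widened if the largest share greatly exceeds its observed range.

The paired libraries will be compared at equal read depth for the identity and share of the leading genus and for detection of rare genera. Disagreements will be reported, with DNA remaining the default despite its copy-number bias.

This choice rests on limited insect evidence, with inconsistent findings elsewhere, and may not transfer to fish. We will therefore assess survival and growth per flask against germ-free and naturally colonized controls, and culture survivors' guts. Poor performance will first prompt a reduction in the dominant strain.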